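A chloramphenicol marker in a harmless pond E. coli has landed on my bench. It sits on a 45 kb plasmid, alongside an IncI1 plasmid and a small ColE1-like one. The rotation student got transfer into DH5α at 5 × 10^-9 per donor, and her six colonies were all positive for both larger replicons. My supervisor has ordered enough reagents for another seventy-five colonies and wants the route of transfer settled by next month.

Transfer this scarce may require rearrangement, and seventy-five more DH5α colonies could just repeat that strain's bias. Even HB101, also recA⁻, might yield something else. Labs' results vary, so I'll test that here.

I'll take twenty-five each from counterselectable DH5α, HB101 and E. coli C, mated with the same four donor cultures, and score marker, replicons and plasmid structure by recipient. Each product then gets transformed into one plasmid-free host and re-mated into a shared recipient and its original one. Much higher transfer would suggest that forming the product was the bottleneck.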